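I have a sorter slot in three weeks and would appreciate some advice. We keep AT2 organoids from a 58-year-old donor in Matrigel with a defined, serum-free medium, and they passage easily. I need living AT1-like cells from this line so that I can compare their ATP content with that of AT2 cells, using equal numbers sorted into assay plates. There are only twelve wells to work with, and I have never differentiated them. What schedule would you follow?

Spend ten days expanding, then seven days in that same complete medium with a LATS inhibitor added, feeding every two or three days. Try 10 µM TRULI, a dose taken from related protocols.

Many recipes also drop CHIR99021 and growth factors. Keep them. You will get AGER anyway, whereas dropping them can give sickly, compact organoids that release few intact cells. Injured cells lose ATP, which you could mistake for an AT1 trait.

On sorting day, leave half an hour for TrypLE at 37°C. Mix and inspect every four minutes, and quench with cold medium as soon as the suspension is mostly single cells. Pellet for five minutes at 400 × g. Collect live AGER-positive and AGER-negative fractions, checking that the latter is AT2. The positive cells will mainly be partway to AT1.

Improved viability has not been quantified, and the sort and ATP readout need validating. Rehearse on a few domes, counting live AGER-positive singlets and comparing with intact organoids stained for AGER and SFTPC.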